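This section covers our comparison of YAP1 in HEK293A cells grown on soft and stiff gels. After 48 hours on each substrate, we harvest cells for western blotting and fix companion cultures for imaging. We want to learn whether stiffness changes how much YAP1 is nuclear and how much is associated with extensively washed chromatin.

A band in any fraction reflects both where the protein started and what survived handling. Loosely tethered YAP1 can be lost even when histones are fully recovered.

1. Fractionate normally for localization, since this can capture nuclear shifts. Compare with immunofluorescence to catch leakage.
2. For harshly washed chromatin, or when nuclear staining accompanies a soluble band, first expose rinsed cells to fresh 1 mM DSP in PBS for 30 minutes at room temperature. This crosslinker holds complexes together.
3. Inactivate leftover reagent with 30 mM Tris pH 8.0 for 15 minutes, and rinse.
4. Harvest in nonreducing detergent buffer with 6 M guanidine hydrochloride to dissolve actin and other background.
5. Spin cold at 15,000 × g for 10 minutes. Wash five times with PBS, because residual guanidine precipitates SDS.
6. Sonicate in LDS buffer containing DTT and hold at 70°C for 10 minutes to free YAP1.
7. Blot for YAP1, H3 and actin beside uncrosslinked controls, because evidence is mainly qualitative and labs differ for unknown reasons.
8. Test micrococcal nuclease release from an unreduced pellet before claiming binding, since aggregates also sediment.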